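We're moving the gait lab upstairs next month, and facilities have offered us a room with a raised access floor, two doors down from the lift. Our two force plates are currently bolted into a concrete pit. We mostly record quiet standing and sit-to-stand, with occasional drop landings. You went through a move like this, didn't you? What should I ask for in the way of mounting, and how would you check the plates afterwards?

I haven't moved a lab myself, but I would insist on mounting to the structural slab, since access flooring flexes.

1. Request a rigid plinth or steel frame, anchored and grouted, with the plates flush and about 2 to 3 mm clear of surrounding panels.
2. Have a structural engineer approve drop landings.
3. Before accepting, record a loaded plate on the slab while the lift runs and people walk past. If vibration approaches your sway signal, ask for a ground floor room.

Afterwards, check level, drift, known weights and center of pressure at marked points, aiming for about 1% and a few millimeters. Tap with a rubber mallet to check resonance, and realign any motion capture. Run the same tests in the pit now, so you have a baseline.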